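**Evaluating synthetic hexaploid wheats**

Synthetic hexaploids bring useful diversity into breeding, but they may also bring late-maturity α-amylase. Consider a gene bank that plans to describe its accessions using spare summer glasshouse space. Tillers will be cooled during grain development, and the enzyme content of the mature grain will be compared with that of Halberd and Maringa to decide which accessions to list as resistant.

Matching these standards need not indicate resistance. In bread wheat, summer cooling can induce more enzyme than winter cooling, alter rankings and make both standards positive. The evidence comes from one glasshouse site, may not extend to synthetics, and is inconsistent across laboratories.

Every batch therefore needs cooled and uncooled tillers of the standards, Hartog, Janz and a susceptible semi-dwarf. Confirm that the cooled susceptible control reads high. Retain the standards if they remain low. Where they rise, try a threshold derived from cooled Hartog and Janz, provided these stay near their uncooled values.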